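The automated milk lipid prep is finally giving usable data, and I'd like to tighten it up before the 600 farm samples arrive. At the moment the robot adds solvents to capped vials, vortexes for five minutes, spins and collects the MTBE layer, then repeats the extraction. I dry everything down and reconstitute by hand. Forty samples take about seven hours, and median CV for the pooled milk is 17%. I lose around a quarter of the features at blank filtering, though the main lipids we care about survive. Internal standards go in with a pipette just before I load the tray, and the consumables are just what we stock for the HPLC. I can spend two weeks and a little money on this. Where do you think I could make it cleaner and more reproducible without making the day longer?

I'd start with the vial caps. HPLC septa are usually PTFE-faced silicone, and repeated piercing cracks the facing, so vortexing lets MTBE leach siloxanes. That could explain many of your blank features and add variable ion suppression. Look for peaks spaced 74.02 apart in your existing blanks.

In week one, run triplicate process blanks through every puncture and vortex step with your current caps and with plain PTFE discs (no silicone or rubber backing), alongside unpierced caps handled manually. Use a conical side-port needle (point style 5), since blunt ones can core the discs and clog. PTFE doesn't reseal, so keep waiting vials at about 4 °C and weigh pierced ones across your longest wait to check for leaks and evaporation. If all three blanks are dirty, check the solvents, wash bottles and dryer. Your usual caps are fine for injection vials.

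Then work on precision:

- Warm the milk to about 38 °C and invert it gently just before aliquoting, because creaming changes how much fat you sample. Freeze single-use aliquots of the pool.
- Add standards as 20 to 50 µL with a positive displacement pipette, or include them in the robot's first methanol addition. Volatile solvents drip from ordinary pipettes.
- Prewet the syringe, aspirate slowly and stay about 2 mm above the interface.
- Stop drying as soon as the solvent is gone, then reconstitute in 1:1 butanol/methanol with ten minutes of rack shaking. Milk triglycerides dissolve poorly in methanol alone.
- Keep the second extraction if phospholipids or lysophospholipids matter, since one round leaves some behind. Otherwise, try one extraction with a fixed aliquot collected to save time, and check recovery.

To locate the variation, compare six injections of one extract with six separate preps. If injections alone approach 17%, work on the LC-MS first, starting with dilution, since triglycerides easily overload it. Otherwise, tight standard areas with scattered milk lipids point to aliquoting, while both moving together points to transfer or reconstitution.

In week two, run the revised method on three days, including a full tray, aiming for a median CV near 10 to 12%. Then buy one lot of consumables for all 600 samples, randomize farms across batches, and include two process blanks and five pooled preps per tray.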